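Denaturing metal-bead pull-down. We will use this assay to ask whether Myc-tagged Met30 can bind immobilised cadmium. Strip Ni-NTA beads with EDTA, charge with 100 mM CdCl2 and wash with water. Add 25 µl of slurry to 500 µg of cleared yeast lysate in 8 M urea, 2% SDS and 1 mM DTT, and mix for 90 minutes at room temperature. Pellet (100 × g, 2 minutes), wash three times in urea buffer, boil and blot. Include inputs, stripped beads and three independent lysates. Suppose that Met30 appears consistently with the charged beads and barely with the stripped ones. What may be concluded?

The detail that draws attention is the 100 mM CdCl2. Cadmium at that concentration can precipitate proteins, and a precipitate collected with the beads would look like binding. Stripped beads would not control for this, because they bring no cadmium into the tube.

However, the lysate never meets the charging solution. The water washes remove free cadmium, leaving chiefly the metal held by the NTA groups. At a rough capacity of 10 to 15 µmol per ml of resin, 25 µl of slurry carries a few tenths of a micromole at most. Even complete release into a few hundred microlitres would give only around 1 mM, and actual leakage should be a fraction of that, with DTT available to complex it. The proteins are also in 8 M urea and 2% SDS, which strongly oppose aggregation. Any precipitate would have to form under these conditions, sediment in two minutes at only 100 × g, and survive three washes in urea buffer. Precipitation is therefore not a credible explanation for a consistent band.

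We may conclude that Myc-tagged Met30 binds immobilised cadmium under denaturing conditions. The inputs establish that the protein was available in each sample, the stripped beads show that retention depends on the metal, and the three lysates show that the result is reproducible. The faint band with stripped beads is ordinary background. Because urea and SDS disrupt protein complexes, the interaction is most likely direct, through side chains such as those of cysteine and histidine, without a partner protein acting as a bridge.

This answers the question posed, which concerns the ability of the polypeptide to bind the immobilised metal. Its affinity, its preference for cadmium over other metals, and the occupancy of any site in the folded protein within cells are matters for separate experiments.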